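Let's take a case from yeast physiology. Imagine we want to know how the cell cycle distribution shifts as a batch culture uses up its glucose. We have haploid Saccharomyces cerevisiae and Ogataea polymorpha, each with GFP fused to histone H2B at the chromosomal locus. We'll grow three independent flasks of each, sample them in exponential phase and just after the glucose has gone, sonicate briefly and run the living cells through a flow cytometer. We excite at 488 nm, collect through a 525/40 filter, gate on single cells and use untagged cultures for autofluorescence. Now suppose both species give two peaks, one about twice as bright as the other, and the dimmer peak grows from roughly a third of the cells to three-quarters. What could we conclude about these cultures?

Suppose we follow one cell. It makes most of its new H2B during S phase and packages it onto new DNA, so its histone content roughly doubles before division halves it again. That gives us a natural reason for two peaks a factor of two apart.

Could the tag break that relationship? It might affect histone function, and new GFP takes time to mature, so fluorescence can lag behind replication. But histone production is tightly coupled to replication and excess free histone is degraded. To explain our result, the tag would have to halve the signal in about 40% of cells while preserving two distinct peaks, in both species. That is implausible. Maturation mainly blurs the S-phase boundaries.

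Now the glucose runs out. Our cell generally finishes a cycle it has already begun, then lingers before Start. Its interior may also acidify and dim the GFP. General dimming would move both peaks together, however, whereas we see cells redistributed between them. We can place gates on each sample's own peaks, with untagged cells supplying the background.

Finally, our cell is sampled, sonicated and left waiting, still alive. Brief sonication frees finished daughters without normally removing growing buds. A few minutes in the tube is short relative to a cycle, so little changes if we run samples promptly and avoid giving starved cells fresh glucose. A long wait could let exponential cells drift towards G1, which would tend to shrink our contrast.

We can conclude that both cultures shift from roughly one-third to three-quarters G1-like, 1C cells as glucose is exhausted, with correspondingly fewer cells carrying replicated genomes. This is the expected accumulation before DNA replication. It doesn't establish complete arrest or quiescence, particularly since S. cerevisiae can continue growing slowly on the ethanol it has made.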